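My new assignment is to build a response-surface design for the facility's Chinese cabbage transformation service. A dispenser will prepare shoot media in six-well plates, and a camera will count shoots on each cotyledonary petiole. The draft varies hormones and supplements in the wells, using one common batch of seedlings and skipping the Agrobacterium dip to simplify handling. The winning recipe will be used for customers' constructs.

I need the dip back in. Infection cuts shoot yield by around half and raises the best NAA dose, so clean wells would locate the wrong peak. I'll fix cytokinin and extend NAA upward on inoculated tissue.

I also need two seedling batches, one germinated on 50 µM tenoxicam and one on solvent. Dispensing this defence suppressant into shoot wells or co-cultivation plates would miss its benefit, which comes from treating seedlings. I'm hoping for about a third more shoots, but support is sparse, so the solvent batch will be my check.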